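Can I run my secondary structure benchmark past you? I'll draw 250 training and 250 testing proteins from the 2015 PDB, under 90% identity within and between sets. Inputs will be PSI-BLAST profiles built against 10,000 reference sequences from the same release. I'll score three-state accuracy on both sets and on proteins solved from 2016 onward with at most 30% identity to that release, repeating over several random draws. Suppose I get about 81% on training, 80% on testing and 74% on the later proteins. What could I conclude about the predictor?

Each preparation step does something beyond its intended job. The 90% filter removes near duplicates but leaves homologs with essentially the same structure. Some will cross between training and testing, although with only 250 proteins in each draw this should affect a minority and probably cannot explain six points alone.

The reference set looks like neutral background, but it determines how informative each input is. Ten thousand sequences are a substantial share of the nonredundant 2015 PDB, so many training and testing proteins will find relatives there. The 30% filter on later proteins, intended to ensure novelty, also removes their close relatives from that very reference. PSI-BLAST will then often return shallow profiles carrying little more than the sequence itself. Good profiles are worth roughly five to ten points over single sequences, enough to explain the entire gap.

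The date cutoff might also select different kinds of structures, but with consistent structure assignment that is probably a smaller effect. Repeating the draws preserves all these asymmetries.

The agreement between 81% and 80% therefore shows little overfitting to the particular training proteins, but does not establish 80% accuracy on novel ones, because both sets share the same profile advantage. About 74% is the defensible figure for novel proteins with this reference. To confirm the cause, remove reference sequences above 30% identity to the training and testing proteins, keep the database size fixed, rebuild the profiles and retrain. Test accuracy should fall toward 74%.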